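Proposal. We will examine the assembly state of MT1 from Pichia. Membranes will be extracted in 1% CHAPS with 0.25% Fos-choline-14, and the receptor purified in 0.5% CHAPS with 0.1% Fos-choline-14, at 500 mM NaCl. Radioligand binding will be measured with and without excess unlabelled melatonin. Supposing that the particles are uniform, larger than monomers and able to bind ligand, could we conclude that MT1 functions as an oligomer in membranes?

Review. Nonspecific binding is the obvious objection, but the unlabelled competitor takes care of it. My concern is that assembly will be judged in a medium made up mostly of a weakly dispersing detergent. Such a medium can leave several proteins in one particle, probably because the lipid around them is incompletely dissolved. The particles may be regular and active without representing a biological complex, and a minority of stronger detergent need not break them up.

Here CHAPS exceeds Fos-choline-14 four- to fivefold, conditions under which MT1 emerges as oligomers or aggregates. The anticipated result could therefore be a product of the buffer. It would show neither that MT1 associates in membranes nor that binding requires association.

Please make the principal preparation with Fos-choline-14 at least equal to CHAPS by weight. Extract with 0.25% Fos-choline-14 and 0.1% CHAPS, then use 0.1% of each for affinity and size-exclusion chromatography, with ligand and cholesteryl hemisuccinate throughout. This small amount of CHAPS preserves binding, and need not reach its critical micelle concentration of about 0.5%, as the other detergent forms the micelles. Native oligomers would remain a separate question for intact membranes. To test whether binding needs an oligomer, confirm the size of the monomer fraction by negative-stain electron microscopy and measure saturation binding on that same fraction.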